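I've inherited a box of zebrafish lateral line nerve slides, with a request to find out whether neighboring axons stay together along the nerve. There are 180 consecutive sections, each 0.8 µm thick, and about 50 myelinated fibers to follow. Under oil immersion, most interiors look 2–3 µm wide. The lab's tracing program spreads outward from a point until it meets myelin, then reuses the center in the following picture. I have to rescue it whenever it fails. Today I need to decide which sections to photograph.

Since I only need to know who runs beside whom, 60 pictures sounds appealing. But my rescue count is the number of steps multiplied by the chance of failing at each, and for thin axons that chance grows faster than the steps shrink. A little sideways drift, a changed outline or a slightly misplaced section is enough to drop the seed onto myelin. Taking 90 pictures would likely add about a third to my rescues, and taking 60 would add close to half.

Nor can I argue that a few degrees of tilt keeps the seed within one radius. Real fibers aren't regular cylinders. So my default is all 180.

First I'll measure inner areas on one section and apply d = 2√(area/π), to verify my impression that many are under 4 µm. I'll choose a pixel size giving roughly ten pixels per axon width and leave the aligned pictures in grayscale, because a black-and-white conversion could punch holes in thin sheaths.

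Those penalties are only loosely established, and I don't know how well they transfer to fish. Before leaving out any slides, I'll trace one short segment three times, using every section, every second and every third. I'll keep the same fibers throughout and resist favoring the big, easy ones. The deciding number is total stops for the segment. The whole job should then need 50 × the picture count × that spacing's stops per axon per picture.

Next comes the full propagation, with hand-drawn circles wherever there is too little interior to fill. Afterward I'll hunt for jumps, which could masquerade as fibers changing neighbors, and for traces that follow pale spaces enclosed by adjacent sheaths. I'll also plot area changes as percentages of each fiber's mean and examine the spikes, remembering that small fibers are noisier. My conclusions will cover myelinated axons only, as these pictures can't resolve the rest.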